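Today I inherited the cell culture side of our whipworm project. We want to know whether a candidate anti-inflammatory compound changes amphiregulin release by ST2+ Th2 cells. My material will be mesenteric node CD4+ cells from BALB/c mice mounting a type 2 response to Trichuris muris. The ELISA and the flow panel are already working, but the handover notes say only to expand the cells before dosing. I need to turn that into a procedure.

I would normally read "expand" as anti-CD3/CD28 under Th2 conditions. With worm-primed cells, that risks a large GATA3+ population with hardly any amphiregulin for the compound to affect. Supplementing with IL-33 would do little, because the antibodies still depress ST2+ frequency and yield. Worm antigen is unlikely to help either.

So I will rely on cytokines: 100 U/mL human IL-2 plus 25 ng/mL mouse IL-33, without IL-4 or anti-IFN-γ. Total CD4+ cells will spend five days in uncoated wells of complete RPMI, starting at 0.5 million/mL.

I am borrowing this from Heligmosomoides polygyrus, and whipworm may behave differently. My pilot therefore needs IL-2 alone and anti-CD3/CD28 with and without IL-33 for comparison. I will pick whichever condition gives the most GATA3+ST2+FOXP3− cells and verify that they release amphiregulin.

The compound should go in after development and enrichment. Metabolic interference, such as rapamycin or arginine withdrawal, impairs the formation of these cells, so early dosing could change which cells I end up measuring.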